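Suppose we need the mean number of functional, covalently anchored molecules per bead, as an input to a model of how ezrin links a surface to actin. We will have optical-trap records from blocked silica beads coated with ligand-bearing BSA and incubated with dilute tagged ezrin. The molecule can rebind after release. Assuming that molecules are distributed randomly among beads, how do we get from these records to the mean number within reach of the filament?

Let that mean be m. Poisson statistics give the fraction of beads with at least one such molecule as a = 1 − exp(−m), so m = −ln(1 − a).

Everything depends on measuring a. Beads exposed to the fusion can bind once even without coupling ligand, an effect reported only in passing. If a fraction b of beads lacking anchored protein register an event, and all occupied beads are detected, the binding fraction is f = a + (1 − a)b. Substituting f for a thus overestimates m whenever b exceeds zero. That is acceptable for a cautious bound on multiple occupancy, but it biases a model input.

Since b is unknown, examine ligand-free beads given the same full fusion, block and washes. A tag-only or no-fusion sample leaves out any contribution from adsorbed ezrin. Record 50 to 100 beads of each type, continuing about ten typical event spacings past each first event so that anchored molecules can rebind.

If ligand-free binders stop at one while coupled beads repeat, take r, the fraction of coupled beads with at least two events, as a working estimate of a. Its superiority is not established, so use m = −ln(1 − r) and rerun the model with −ln(1 − f).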